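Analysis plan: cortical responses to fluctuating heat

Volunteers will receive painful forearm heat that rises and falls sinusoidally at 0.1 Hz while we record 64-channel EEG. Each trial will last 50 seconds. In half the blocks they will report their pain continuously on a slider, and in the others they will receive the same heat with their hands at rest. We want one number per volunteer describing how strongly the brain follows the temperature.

These recordings arise from a slow sensory response, any brief evoked responses, and the work of rating. Rating can add peaks at 0.2 and 0.3 Hz while barely changing 0.1 Hz, so the customary harmonic sum could overstate the heat response. Our outcome will be the fundamental alone.

We will high-pass at 0.01 Hz and remove transients identically in all blocks. Each trial s0 will receive a 0.5-second moving mean, giving s1, then a 2-second median filter and a Gaussian of 1-second full width at half maximum, giving s2. We will Fourier transform s0 − s1 + s2 and average log power across trials to obtain L. The score is L(0.10) − [L(0.08) + L(0.12)]/2 at Cz and its neighbors, average referenced.

We will claim a response only if scores exceed zero across volunteers and intertrial phase coherence exceeds a random-phase null.

Because evidence that rating spares the fundamental is limited, we will compare block types at each frequency. A harmonic will qualify only if it persists without rating, and will be estimated from those blocks.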